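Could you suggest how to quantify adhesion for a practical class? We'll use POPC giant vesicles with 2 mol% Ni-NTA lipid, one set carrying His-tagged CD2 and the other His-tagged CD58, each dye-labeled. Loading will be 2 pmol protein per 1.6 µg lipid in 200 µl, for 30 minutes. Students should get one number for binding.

In any such mixture, vesicles also touch their own kind. That matters if a protein clings to itself, as some do, probably because membranes help weak interactions cooperate. Refolded, labeled class I peptide-MHC can accumulate at contacts alone, which exaggerates receptor binding unless its baseline is measured.

This requires a self-binding protein, however, and tagging and labeling don't automatically create one. Neither CD2 nor CD58 behaves that way on these membranes, so enrichment can be read as binding between them. Have students subtract background and divide each contact's mean intensity by the sum of the two free membranes. Overlap gives 1, and binding gives more.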